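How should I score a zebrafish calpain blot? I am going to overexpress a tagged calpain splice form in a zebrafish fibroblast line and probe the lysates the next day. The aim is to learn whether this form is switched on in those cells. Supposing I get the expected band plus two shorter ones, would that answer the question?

Best answer: Make the catalytic cysteine-to-serine mutant of that same splice form, verify it by sequencing, and express it alongside wild type and empty vector in your fibroblasts. Compare them on one gel with loading checked.

In human melanoma cells, the overexpressed calpain-3 variant hMp84 gives much the same fragments with or without a working active site. Short bands alone therefore do not prove activation, and their origin in your fish cells is open. Discard shared bands as evidence, and report only those exclusive to wild type as depending, directly or indirectly, on its activity.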